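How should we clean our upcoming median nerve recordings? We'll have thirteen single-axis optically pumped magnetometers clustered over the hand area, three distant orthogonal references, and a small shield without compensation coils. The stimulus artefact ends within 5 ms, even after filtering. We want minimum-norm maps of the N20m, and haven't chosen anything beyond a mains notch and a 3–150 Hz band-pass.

The shock artefact is the obvious fear, but yours ends well before the 20 ms response. More consequential is your narrow field of view, which makes local and distant sources look partly alike. Rejecting one then weakens the other, tempting analysts to skip a step that would remove mostly noise.

Your references can leave substantial uniform interference, and eliminating it costs about half the N20m's sensor amplitude. Refusing that price can leave a noisier, mislocated map.

Use first-order homogeneous field correction provisionally, judging it by signal-to-noise ratio. After filtering, discard bad channels, whose noise it would spread, and regress out the references. Stack the n sensors' unit orientations into N, multiply data and lead field by I − N pinv(N), then epoch and invert at rank n − 3. Rerun the same channels and trials uncorrected. Keep the correction if the peak stands higher relative to baseline variability across participants, and the maximum remains near the central sulcus.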